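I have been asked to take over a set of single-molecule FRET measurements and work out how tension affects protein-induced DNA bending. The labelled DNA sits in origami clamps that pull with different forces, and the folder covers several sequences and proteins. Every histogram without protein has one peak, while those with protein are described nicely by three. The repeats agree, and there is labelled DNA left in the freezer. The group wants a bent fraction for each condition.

Run that leftover DNA as a free duplex with protein, under matched conditions, before interpreting the middle peak. I need this because my protein-free controls would miss anything requiring protein and origami together.

If the peak vanishes there yet persists on origami across sequences, proteins and forces, including zero, I will model it as a nuisance Gaussian. I will fix its area from well-resolved, normalised histograms and exclude it from f = A_bent/(A_bent + A_unbent), since counting it would exaggerate rare bending. If it survives without origami or varies systematically, its area stays free while I investigate.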